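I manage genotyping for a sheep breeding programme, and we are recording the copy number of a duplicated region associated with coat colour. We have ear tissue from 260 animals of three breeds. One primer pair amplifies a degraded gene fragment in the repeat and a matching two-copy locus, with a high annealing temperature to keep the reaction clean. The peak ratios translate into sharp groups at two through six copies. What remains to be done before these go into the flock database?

The main job is to confirm the counts somewhere else in the repeat. Degraded genes accumulate uncatalogued variants, and at your annealing temperature a mismatch may stop a copy amplifying entirely. A five-copy ram would then look exactly like a four-copy ram, even on retesting.

1. Build up to about three paralog ratio tests, with primer sites that do not overlap and a different reference locus for each. Favour functional genes. Multiplex ligation-dependent probe amplification is an alternative. Test all three breeds, including animals at the centres of your sharp groups.

2. For each animal, record the original call minus each new call. Look into a recurring minus one before taking any average. A result twice as high could instead reflect failure of one reference copy.

3. Where assays conflict, amplify across the original sites from outside, clone the product and sequence it. In a five-copy animal, expect roughly one target clone in five to show the variant, and sequence more for higher counts. Verify that your routine PCR amplifies normal clones but fails on variant ones.

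4. Work out q = missed copies ÷ total copies for each breed. The undercounting probability at N copies is 1 − (1 − q)^N, provided variants are randomly distributed, which may not hold among close relatives. The limited human evidence cannot supply a rate for sheep.

5. Name the database field "Copies detected by single-locus assay" and store the integer you observed. Attach the comment, "Awaiting independent confirmation; a primer-site variant may hide a copy." Read four as "4 detected, 5 not excluded," and revise it only with evidence.

6. Set your distributions beside multi-marker data for similar breeds, if any exist. Review failed calls too, because rejecting mostly high counts also shifts a distribution downward.

Once the separate markers agree for an animal, you can reasonably mark its count as confirmed.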